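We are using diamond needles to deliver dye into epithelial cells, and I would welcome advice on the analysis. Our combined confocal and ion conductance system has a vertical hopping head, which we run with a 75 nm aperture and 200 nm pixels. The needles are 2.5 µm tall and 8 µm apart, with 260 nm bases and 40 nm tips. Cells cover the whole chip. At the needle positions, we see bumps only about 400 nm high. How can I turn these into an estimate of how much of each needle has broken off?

Those bumps cannot give you a broken length. They could mark stumps, but they could equally be membrane surrounding intact needles whose protruding tips go undetected.

Start with detectability. For height H, the wall angle from vertical is arctan[(base width − tip width)/(2H)], which gives about 2.5° for your needles. A surface so nearly parallel to the pipette scarcely blocks current. Because your tips are also smaller than the aperture and far below the pixel spacing, the pipette can pass them and stop at the membrane. Tip deconvolution cannot restore height that was never recorded, and denser sampling will not strengthen the wall signal.

I would proceed as follows.

1. Remount the head so that both the pipette and its hopping axis lie about 30° above the chip. This matters most, because the walls can then obstruct the opening. Check clearance around your optics.
2. Calling that angle θ, set hops above H/sin θ, which is 5 µm for an isolated needle. Allow more wherever cells stand taller.
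3. Expect a blind region behind each needle of up to H/tan θ, about 4.3 µm. Turn the sample and rescan to cover it.
4. Do not measure the raw profiles, in which needles look like steps. Correct the slope and transform to substrate coordinates. Height equals w sin θ + u cos θ, where w runs back up the pipette and u points upward at right angles to it.
5. Scan a calibration grid at the same angle, because noise may rise, and verify needle spacing and shape by electron microscopy.

These formulas are planning estimates. The disappearance rests on limited observations, the angle at which it begins is unknown, and the pipette might touch needles sideways. Run your aperture, setpoint and pixel size on a bare, verified array first, and inspect it afterward. Interpret short features as breakage only once you can reliably see intact needles.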